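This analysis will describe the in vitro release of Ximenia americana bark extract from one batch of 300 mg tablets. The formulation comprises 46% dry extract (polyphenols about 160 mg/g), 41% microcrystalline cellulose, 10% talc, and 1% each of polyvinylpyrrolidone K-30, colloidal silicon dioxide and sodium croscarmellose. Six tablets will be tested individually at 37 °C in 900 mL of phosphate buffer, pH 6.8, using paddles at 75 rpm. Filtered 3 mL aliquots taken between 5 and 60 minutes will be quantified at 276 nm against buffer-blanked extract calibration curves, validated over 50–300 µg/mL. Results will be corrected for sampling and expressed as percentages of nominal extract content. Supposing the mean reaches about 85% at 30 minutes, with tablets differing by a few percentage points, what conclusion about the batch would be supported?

The result would support the conclusion that this batch releases its extract rapidly and consistently under the test conditions, with about 85% of nominal content dissolved at 30 minutes in pH 6.8 buffer.

Each tablet contains 138 mg of extract, giving about 153 µg/mL on complete release and about 130 µg/mL at 85%. Both lie well within the validated range.

Because the standards are blanked with buffer alone, any excipient absorbance would be counted as extract, but there is too little to matter. Cellulose, talc, silica and croscarmellose are essentially insoluble and are removed by filtration. The soluble excipient, polyvinylpyrrolidone, contributes only 3 mg per vessel, or about 3.3 µg/mL, and absorbs very weakly at 276 nm. It can bind polyphenols, but these outweigh it roughly sevenfold, and bound phenolic rings in solution still absorb. Any shift in their broad band would be slight. To move the result by five percentage points, the excipients would have to mimic or mask about 7 mg of extract, which is implausible with this formulation.

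The readings can therefore be taken as extract release. The report will give the mean and standard deviation of the six tablets at each time point, corrected for sampling. A spread of a few percentage points at 30 minutes indicates good tablet-to-tablet consistency in release of the extract's UV-absorbing constituents.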